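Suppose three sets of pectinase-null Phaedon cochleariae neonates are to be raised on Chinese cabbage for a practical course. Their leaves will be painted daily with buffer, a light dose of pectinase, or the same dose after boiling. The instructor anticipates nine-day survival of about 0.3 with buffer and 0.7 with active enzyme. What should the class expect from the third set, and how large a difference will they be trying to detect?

Start from what each leaf supplies. Let V be survival on buffer, P the gain from added protein, and C the further gain from catalysis. Fully inactive enzyme is still protein, so its survival is B = V + P. Active enzyme gives A = V + P + C.

In these larvae both P and C are positive, so B falls between V and A. It follows that A − V = P + C overstates catalysis, whereas A − B = C isolates it. An unrelated protein such as serum albumin also partly rescues, and its gain over buffer estimates P separately.

Without a pilot, assume the midpoint for planning: B = 0.5 and C = 0.2. Try B = 0.4 and 0.6 too. Required numbers scale roughly as 1/C², so a gap of 0.2 takes about four times the larvae needed for 0.4.

The instructor should refine that guess by piloting albumin against buffer in several cages. The class should then add an albumin set, match protein masses and wetting agent, verify the inactivation, and size all four sets for the smallest C worth detecting.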